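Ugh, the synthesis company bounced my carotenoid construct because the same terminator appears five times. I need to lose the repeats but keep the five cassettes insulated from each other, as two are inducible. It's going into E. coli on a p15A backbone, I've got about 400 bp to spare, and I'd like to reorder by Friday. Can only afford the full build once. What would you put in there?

I'd use five different strong intrinsic terminators from the set Chen and colleagues characterised in E. coli (Voigt lab, 2013). Good candidates are L3S2P21, ECK120029600, ECK120033737, ECK120033736 and L3S3P21. Copy them from the paper's supplement and check the measured strengths there. At roughly 50 to 90 bp each, they should fit comfortably, especially once the old copies are gone. Avoid disguising the repeats by flipping base pairs across the stem, since several flips can make a terminator leaky even with its pairing, GC content and U tract preserved.

Put the strongest two immediately upstream of the inducible cassettes, where readthrough would show up as leak. If a strong constitutive cassette feeds into either, spend some spare sequence on a second, unrelated terminator in tandem. Keep each U tract intact, leave 20 to 30 bp of unique spacer before the next promoter, and check that the resistance gene doesn't transcribe into an inducible cassette.

If the order is flexible, placing the inducible cassettes first, or pointing them away from the constitutive ones, gives extra protection for free. I'd skip ribozyme insulators, since they don't stop readthrough and can bring the repeats back. The rrnB T1 and lambda t0 terminators are good substitutes, provided they aren't already in your backbone.

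Compare the whole plasmid against itself in both orientations, aiming for no exact repeats above about 20 bp. Synthetic terminators can share segments, and reused promoters or ribosome binding sites may be the next thing flagged. Run it through the vendor's checker today and ask for a manual review, because strong hairpins can also cause rejection. If one fails, swap it, or order that section separately and join it by Golden Gate.

Since you only get one build, put unique restriction sites around the terminators guarding the inducible cassettes. A leaky junction then becomes a cheap oligo or small fragment swap.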